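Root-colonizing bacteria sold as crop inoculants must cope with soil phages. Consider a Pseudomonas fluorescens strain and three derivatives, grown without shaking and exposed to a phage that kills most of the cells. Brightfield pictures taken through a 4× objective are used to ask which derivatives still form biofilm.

Calibrate the analysis on a matrix-null strain grown with the same phage. After lysis, poor matrix producers can gather into large clumps that the parent lacks, so counting every dark object may conceal their defect. If the null's clumps exceed the parent's mature colonies in size, choose a maximum object area between them, apply it to all wells, and sum inverted intensity in the remaining objects. If sizes overlap, label the matrix. Such clumping is not established for every species, and the infected null reveals whether it occurs in yours.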